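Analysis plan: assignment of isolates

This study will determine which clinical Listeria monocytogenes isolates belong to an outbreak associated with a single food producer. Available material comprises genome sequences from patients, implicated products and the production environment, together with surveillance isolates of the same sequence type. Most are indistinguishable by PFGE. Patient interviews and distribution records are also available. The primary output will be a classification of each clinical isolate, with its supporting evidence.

Nearly identical isolates arise both within a contaminated facility and across unconnected facilities colonized by one lineage. Distances within an outbreak can consequently exceed distances to outsiders. Membership will therefore be judged by clade, since allele thresholds and equal-rate UPGMA clustering can admit unrelated isolates.

Core loci will be analyzed using combined assembly-based and assembly-free calls, with missing loci ignored pairwise. A neighbor-joining tree will include all source isolates and known unrelated PFGE matches, and will be rooted on a surveillance isolate with a different pattern. Isolates in the clade containing source isolates and linked cases will be provisional members.

Every assignment, regardless of distance, will undergo whole-genome SNP confirmation. We will map to a closely related closed genome, filter dense variants (three or more within 1,000 bases), infer a bootstrapped maximum likelihood tree, and recheck counts without the outgroup.

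Because supporting evidence is limited, we will verify exclusion of the unrelated controls, tabulate separating variants and inspect reads at discordant sites. Final classification will incorporate interviews and traceback.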